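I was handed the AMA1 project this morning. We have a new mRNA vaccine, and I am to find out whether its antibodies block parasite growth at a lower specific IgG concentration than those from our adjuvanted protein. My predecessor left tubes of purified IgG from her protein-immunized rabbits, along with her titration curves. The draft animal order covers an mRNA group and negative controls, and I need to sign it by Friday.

I need a protein group on that order. Running her tubes alongside mine controls the assay, but identically vaccinated cohorts can differ two- to threefold in potency per microgram, and I might credit that to mRNA. The evidence is thin, so I'll check here too.

I'll randomize one shipment among all three groups, immunize concurrently, and compare vaccines only within it. Her tubes stay separate. If they miss their old values, I'll suspect drift or storage damage. If they reproduce them but differ from my protein group, I'll suspect cohort or lot.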